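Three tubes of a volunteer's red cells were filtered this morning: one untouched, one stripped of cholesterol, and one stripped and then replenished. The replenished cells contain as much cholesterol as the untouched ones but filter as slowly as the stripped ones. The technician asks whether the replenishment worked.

A lipid assay dissolves membranes, so it preserves quantity and loses position. Cells lacking their cholesterol-rich rim domains can consequently read normal while filtering badly. It follows that verification needs intact cells. Stain live samples from every tube with the cholesterol probe mCherry-D4 and image them confocally at matched temperature and spreading. Count rim domains (r) and central domains (c) per face. Replenishment is complete only if content, r + c and r/(r + c) all regain untouched values. Otherwise, slow filtration leaves cholesterol's role undecided.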